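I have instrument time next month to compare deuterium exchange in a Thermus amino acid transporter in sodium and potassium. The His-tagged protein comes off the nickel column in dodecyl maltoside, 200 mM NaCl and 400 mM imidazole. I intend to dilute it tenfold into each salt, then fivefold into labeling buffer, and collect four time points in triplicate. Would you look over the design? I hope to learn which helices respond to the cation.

Add a buffer exchange before anything else. Your tenfold and fiftyfold cumulative dilutions leave 40 and 8 mM imidazole, plus 20 and 4 mM sodium in the potassium sample.

Having imidazole in both tubes is no guarantee, because it may disturb only one conformation. It can make serotonin transporter helices exchange faster in potassium with little effect in sodium, imitating flexibility or hiding protection. Triplicates would simply repeat such an error. Evidence from that single protein sets no safe concentration for yours.

Dialyze half the eluate thoroughly against each target buffer, keeping detergent and any lipids identical. Confirm that the protein still binds substrate, then run your time course. Accept differences that exceed your replicate error, preferably at neighboring times.

If you want to use simple dilution later, also test both dialyzed samples with imidazole added back at matched pH, using 40 mM before labeling and 8 mM during it. Dilution is defensible if imidazole changes neither state detectably and you have accounted for the residual sodium.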